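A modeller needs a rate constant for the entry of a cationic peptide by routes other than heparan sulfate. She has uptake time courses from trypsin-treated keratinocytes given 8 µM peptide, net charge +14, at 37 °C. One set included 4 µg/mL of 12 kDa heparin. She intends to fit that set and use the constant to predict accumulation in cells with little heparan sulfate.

Question 1. Does the heparin set isolate the routes she wants?

She cannot assume so. Chains are at 4/12 µM, giving 24 peptides per chain, while capacity estimated from charge is only 55/14, or about four. Excess peptide can form large complexes with long chains, and uptake may climb severalfold, probably through endocytosis. Her constant could describe a route that heparin itself created.

Question 2. Can she correct the constant using that ratio?

No, because low heparin doses can also inhibit, and findings vary between labs. She needs a dose series spanning both sides of four peptides per chain. It should extend past a threefold excess of sites, about 72 µg/mL. Heparinase-treated or deficient cells would supply her constant more directly.

Question 3. How would she recognize aggregate uptake at an enhancing dose?

Light scattering would reveal particles in the unspun mixture. At 4 °C, that dose would lower uptake relative to chilled peptide alone. A short fragment that caused no aggregation would give no boost.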